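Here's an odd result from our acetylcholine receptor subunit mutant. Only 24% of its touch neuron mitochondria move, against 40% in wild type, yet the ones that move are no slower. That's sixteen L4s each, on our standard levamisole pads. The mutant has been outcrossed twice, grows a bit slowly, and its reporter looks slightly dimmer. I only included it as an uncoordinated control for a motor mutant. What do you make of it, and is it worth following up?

I'd suspect the levamisole first, and your wild type may be the strain that has shifted. At 3 mM, the drug can roughly double the moving fraction in L4 touch neurons while slowing anterograde movement. If your subunit belongs to the levamisole-sensitive receptor, a resistant mutant may simply be showing the drug-free baseline, though whether this effect works through that receptor is unknown. A resistant mutant may also twitch, wait longer before imaging or get pressed harder, any of which could change the motility you score.

It deserves one clean experiment. Image both strains with and without levamisole on 10% agarose with 0.1 µm polystyrene beads, so only the drug differs, matching time since mounting. Use about fifteen worms per group on each of three days, score blind, and stage by vulval shape because the mutant grows slowly. If wild type falls to the mutant's level without drug while the mutant barely changes, levamisole explains the gap. I'd then run the motor mutant comparison drug-free too, or choose another uncoordinated control.

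Meanwhile, check your existing movies. Moving mitochondria tend to be small and faint, so a dimmer reporter could hide them without changing measured speeds. Degrade the wild-type movies to the mutant's signal-to-noise ratio and see whether 40% falls toward 24%. Also count moving and stationary organelles separately, since extra stationary ones lower the fraction too.

If the difference survives, a background mutation remains plausible after only two outcrosses. Outcross further and test an independent allele or rescue. If it tracks with the receptor gene, it is worth pursuing, starting with rescue in muscle versus touch neurons to find where the gene acts.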